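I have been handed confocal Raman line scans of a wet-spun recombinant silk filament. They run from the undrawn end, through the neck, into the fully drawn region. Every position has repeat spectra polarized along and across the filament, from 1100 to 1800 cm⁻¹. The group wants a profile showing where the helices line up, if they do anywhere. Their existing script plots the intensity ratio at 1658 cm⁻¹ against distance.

What would a flat profile from that script mean? Perfectly axial α-helices have a calculated amide I contrast of about +0.7, and 3₁-helices about −0.7. If drawing aligns both together, the ratio could stay flat through the entire neck. Their amide III values are about −0.5 and +0.9, which cancel at a different composition. Above all, then, I need profiles of the other helical bands.

1. At each position, I will fit the two spectra jointly from 1150 to 1750 cm⁻¹, retaining their relative scale. The Gaussian–Lorentzian peaks will share centers, widths and shapes.
2. Amide I gets components at 1640 (coil), 1658 (helix), 1671 (sheet), 1684 and 1698 cm⁻¹ (turns).
3. Amide III gets about six, including 1266 and 1241 cm⁻¹. I will also fit 1416 cm⁻¹ and its neighbors.
4. I will convert heights into the contrast P = (I∥ − I⊥)/(I∥ + I⊥). Error bars will come from the repeats and about 15 refits, shifting starting centers and widths by ±5 cm⁻¹ and heights by 10%.
5. I will confirm that coil stays near zero, that the sheet bands agree in magnitude, and that 1266 cm⁻¹ survives changes to its neighbors' widths.
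6. I will label each position. Near-zero amide I with clear polarization at 1266 and 1416 cm⁻¹ means oriented helices, probably of both kinds. Assuming axial alignment, positive amide I with negative amide III means mainly α, and the reverse means mainly 3₁. "Consistent with random" requires all helical bands near zero with tight errors. Everything else is inconclusive, including a signal at 1241 cm⁻¹ alone, which aligned sheets can produce.

The evidence for cancellation is slim, so I would like polarized infrared near 1265 cm⁻¹ to corroborate any orientation. I will trust signs over magnitudes, since composition and alignment are entangled. Two polarizations also assume symmetry about the axis and can miss some tilted arrangements.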